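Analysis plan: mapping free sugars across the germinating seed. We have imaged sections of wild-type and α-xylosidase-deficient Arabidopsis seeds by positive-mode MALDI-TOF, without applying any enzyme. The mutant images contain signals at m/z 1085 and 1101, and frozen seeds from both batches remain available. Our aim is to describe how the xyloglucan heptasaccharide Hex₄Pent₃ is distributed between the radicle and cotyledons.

We will keep the two images separate. Although 1101 fits the potassium counterpart of sodiated 1085, these mutants can accumulate substantial oxidized sugar, whose sodium adduct our imager cannot resolve from it. Merging the channels could map two compounds as one.

Extracts of dissected radicles and cotyledons will undergo high-resolution negative-mode LC-MS/MS, which avoids metal ambiguity. We will assign reducing-end oxidation if 1061.341 has a partner 15.995 Da higher, at 1077.336, that loses 136 Da instead of 120 Da. Even then, the 1101 image may include some potassium adduct.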